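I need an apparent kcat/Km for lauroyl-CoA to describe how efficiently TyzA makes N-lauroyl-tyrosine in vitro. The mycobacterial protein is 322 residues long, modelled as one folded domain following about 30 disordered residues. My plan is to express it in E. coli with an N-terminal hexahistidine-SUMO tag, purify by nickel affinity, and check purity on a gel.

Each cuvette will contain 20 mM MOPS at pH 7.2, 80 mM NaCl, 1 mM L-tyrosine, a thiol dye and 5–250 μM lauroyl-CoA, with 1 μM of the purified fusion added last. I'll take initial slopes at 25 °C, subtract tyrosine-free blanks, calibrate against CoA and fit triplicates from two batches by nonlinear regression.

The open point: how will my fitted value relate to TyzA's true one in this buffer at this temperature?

The retained tag could obstruct the enzyme, but about 30 disordered residues separate it from the folded domain. That flexible tether, roughly 10 nm when extended, makes substantial interference unlikely.

The other reagents could also act on the protein or substrate. Residual imidazole can promote thioester hydrolysis, but the tyrosine-free blank removes that background, along with dye consumed by protein thiols. The dye could inactivate an essential cysteine, although none is indicated and adding enzyme last limits exposure. Lauroyl-CoA should remain below its roughly millimolar micelle threshold, and adsorption should remove little of a 1 μM enzyme solution.

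Purification leaves a less visible uncertainty. Nickel resin captures tagged protein whether or not it is active, and a gel cannot distinguish the two. The fitted efficiency scales with the active fraction, so a half-active preparation gives half the true value. Nothing here suggests extensive misfolding, although agreement between batches cannot exclude it.

The fitted kcat/Km should therefore reasonably approximate TyzA's apparent value at 1 mM tyrosine under these conditions, erring low to the extent that some protein is inactive. It should be calculated using the fusion's molar concentration and reported per total enzyme. Tag removal is not a prerequisite.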